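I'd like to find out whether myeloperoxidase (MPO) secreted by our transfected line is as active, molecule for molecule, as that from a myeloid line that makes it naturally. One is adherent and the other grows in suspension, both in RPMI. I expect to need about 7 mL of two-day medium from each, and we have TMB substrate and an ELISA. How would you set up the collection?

Think first about what happens during those two days. Medium is a reacting mixture, and a susceptible molecule becomes scarcer the longer it sits there. Adding keto isoleucine, for example, can deplete a medium's riboflavin, probably by hastening its decay.

MPO's particular weakness is hydrogen peroxide, made by cells and by medium under light. It kills the activity permanently but spares the ELISA signal, so both lines will read low, and unequal damage could pass for an intrinsic difference.

Put catalase in the cultures from the outset, using complete medium kept dark and exchanged daily. Try 0.5 µM, then adjust until more brings no gain in either line. Add another 50 nM when collecting. Catalase would starve the TMB reaction of peroxide, so catch the MPO on antibody-coated wells and wash before you develop them.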